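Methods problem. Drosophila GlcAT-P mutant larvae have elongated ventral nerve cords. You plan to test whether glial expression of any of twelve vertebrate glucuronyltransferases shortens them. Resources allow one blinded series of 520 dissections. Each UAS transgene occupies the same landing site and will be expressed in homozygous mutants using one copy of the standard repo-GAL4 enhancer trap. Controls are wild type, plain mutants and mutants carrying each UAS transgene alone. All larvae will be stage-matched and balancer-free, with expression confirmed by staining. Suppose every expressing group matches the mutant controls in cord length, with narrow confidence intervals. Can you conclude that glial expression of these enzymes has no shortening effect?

We have twelve expressing groups, twelve UAS-only groups, plain mutants and wild type, making 26 groups of twenty larvae. Stage matching and blinding deal with developmental and scoring bias, and balancers are absent. The UAS-only groups cover effects of the landing site and leaky expression. Staining rules out failed expression, while narrow intervals rule out a large net change hidden by noise.

That leaves one component present in every expressing larva and in none of our controls. The standard repo-GAL4 driver is an insertion in repo itself, a gene required for glial differentiation, and it behaves as a mutant allele. It also fills glia with GAL4, which need not be harmless. Glia help condense and shape the nerve cord, so either effect could alter the very length we are measuring. One copy is usually tolerated in otherwise normal animals, but we cannot assume that in a mutant whose cord is already abnormal.

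Our comparison therefore measures the driver's effect plus the enzyme's effect. If the driver lengthens mutant cords and the enzyme shortens them, we could see no change despite real shortening. Would that require twelve coincidences? Any inactive enzyme should expose the driver by giving longer cords, so uniform matches do favour the simple reading that nothing happens. But these are related enzymes expressed strongly from the same site, and they might all saturate the same partial rescue. We would then need only one approximate cancellation. That is the less likely explanation, yet none of our controls tests it, and narrower intervals would not help.

Testing it is cheap, because 27 groups of nineteen use 513 dissections, with almost no loss of precision. As designed, we would be left with a modest but avoidable risk that the driver masks shortening, and no second series to resolve it. We should include homozygous mutants carrying one copy of repo-GAL4 alone, and conclude that there is no appreciable shortening only if the expressing groups match those too.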